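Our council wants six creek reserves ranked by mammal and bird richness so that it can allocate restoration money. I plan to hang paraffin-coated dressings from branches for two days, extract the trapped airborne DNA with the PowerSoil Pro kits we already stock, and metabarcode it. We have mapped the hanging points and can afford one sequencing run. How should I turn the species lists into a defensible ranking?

Change the sampling first, because sparse lists will make any ranking unreliable. Hang dry sterile cotton gauze and extract it with DNeasy Blood & Tissue. Expect roughly twice the taxa that paraffin gives even with a better kit than yours. Make both changes, since another kit can erase most of cotton's advantage. Avoid adhesive plate seals too, as they give persistent off-target PCR bands. The evidence is limited, so check the pairing locally using equal-sized collectors. Then rank reserves by wild taxa at equal collector numbers, treating ranks as provisional while accumulation curves still climb.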